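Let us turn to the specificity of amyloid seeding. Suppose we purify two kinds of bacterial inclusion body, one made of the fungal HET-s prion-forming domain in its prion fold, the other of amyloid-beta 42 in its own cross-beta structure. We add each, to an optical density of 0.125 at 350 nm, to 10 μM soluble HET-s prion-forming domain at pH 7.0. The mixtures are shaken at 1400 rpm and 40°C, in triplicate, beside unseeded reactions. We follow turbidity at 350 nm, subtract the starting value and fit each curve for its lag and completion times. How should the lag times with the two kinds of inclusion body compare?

We expect a much shorter lag with the HET-s inclusion bodies, perhaps almost none, while the lag with amyloid-beta 42 bodies should stay close to that of the unseeded reactions.

The lag reflects the time needed to form and multiply growing fibrils. HET-s bodies already carry the prion fold, so they supply ends on which soluble HET-s can dock and adopt the same β-solenoid structure. Templating depends on matching side-chain packing and backbone register. Amyloid-beta 42 shares the general cross-beta architecture but has an unrelated sequence and fold, making it a poor template.

We might wonder whether adding particles speeds nucleation simply by providing a surface. However, both reactions receive a similar load, judged by turbidity, and vigorous shaking already provides ample interface in every tube. Any such effect should be modest beside direct templating. Subtracting the starting value removes the particles' own contribution to the signal.

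The HET-s-seeded reactions should therefore both start and finish first, showing that efficient seeding depends on a matching fold.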